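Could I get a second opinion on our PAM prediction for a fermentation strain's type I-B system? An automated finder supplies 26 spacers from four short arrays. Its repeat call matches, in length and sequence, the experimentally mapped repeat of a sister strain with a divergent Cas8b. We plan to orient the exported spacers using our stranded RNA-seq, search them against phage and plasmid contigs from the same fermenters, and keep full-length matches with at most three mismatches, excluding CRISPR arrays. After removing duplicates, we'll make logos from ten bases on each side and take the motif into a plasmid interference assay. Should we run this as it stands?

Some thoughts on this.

The PAM is inferred from bases beside each match, so the first concern is whether the exported spacers have the right ends. With short arrays, a finder can assign repeat bases to spacers or absorb conserved spacer bases into the repeat, shifting the flanks. Here the call agrees in length and sequence with an experimentally mapped repeat, which makes that error unlikely. The sister strain's divergent Cas8b may recognize a different PAM, but it does not undermine the boundaries, and its PAM is not being borrowed.

Orientation comes next. Antisense transcription can occur at arrays, but stranded reads together with a mapped repeat should settle direction, and examining both flanks keeps the motif from being overlooked. Ten bases comfortably cover the short PAM expected on the 5′ side of a type I protospacer.

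The search then determines which targets are retained. Full-length matches with at most three mismatches are unlikely to arise by chance for spacers of this type. Excluding arrays removes repeat flanks that would masquerade as a motif, and removing duplicates limits the weight of abundant sequences. Phages from the same fermenters may include PAM escape mutants, but varied escapes should mainly weaken the consensus rather than create a convincing false one. These contigs are also the likeliest source of true targets.

Finally, only some of the 26 spacers may find matches, so the logo could be coarse and miss tolerated variants. That limitation will be evident from the number of hits, and the interference assay tests the prediction independently.

None of these risks looks large enough to change the design. Yes, run it as it stands.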